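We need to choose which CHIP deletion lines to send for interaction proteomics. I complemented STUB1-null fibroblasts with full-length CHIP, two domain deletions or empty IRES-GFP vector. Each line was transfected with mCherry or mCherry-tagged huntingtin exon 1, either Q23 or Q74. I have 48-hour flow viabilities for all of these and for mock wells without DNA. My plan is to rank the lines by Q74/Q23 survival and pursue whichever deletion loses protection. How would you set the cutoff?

Hold off on a cutoff, because that ranking could send the wrong line for proteomics. Cells without working CHIP may die from Q23, or even from mCherry on top of their GFP vector. A nonfunctional deletion that loses equally many cells to Q23 and Q74 scores one, just like a perfect rescue.

First check whether raw mock viability differs between lines. Then divide each line's mCherry, Q23 and Q74 viabilities by its own mock value. Gate transfected wells on mCherry, omit that gate for mocks, and confirm that the ranking survives identical gating.

If mCherry/mock is near one throughout, you may use mCherry as the reference. Otherwise, rank on the mock-based values, showing all three constructs. Control toxicity is not established for every knockout, so let these numbers decide.

Next, confirm that full-length CHIP outperforms empty vector, and choose deletions that reproducibly fall back towards empty vector. Send those with both reference lines. If they also lose tolerance of the controls, frame the proteomics around general expression stress. An expansion-specific question requires Q74 to be worse than Q23.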